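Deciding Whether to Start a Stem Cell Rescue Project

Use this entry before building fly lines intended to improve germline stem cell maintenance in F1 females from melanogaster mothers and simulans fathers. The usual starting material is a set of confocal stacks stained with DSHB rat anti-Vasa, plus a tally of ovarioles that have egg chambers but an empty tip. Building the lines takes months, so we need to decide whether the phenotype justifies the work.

This monoclonal detects only the melanogaster Vasa in these hybrids, whereas germ cells through stage 3 may show only simulans Vasa.

1. Set the tally aside, because unstained tips beside stained older chambers can mimic stem cell loss.
2. Validate another anti-Vasa on both parents' germaria, since it must recognize either protein.
3. Co-stain fresh hybrids with both antibodies, because evidence across strains is thin.
4. Base the decision on counts from the cross-reactive antibody, since germaria missed by the monoclonal alone still contain germ cells.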